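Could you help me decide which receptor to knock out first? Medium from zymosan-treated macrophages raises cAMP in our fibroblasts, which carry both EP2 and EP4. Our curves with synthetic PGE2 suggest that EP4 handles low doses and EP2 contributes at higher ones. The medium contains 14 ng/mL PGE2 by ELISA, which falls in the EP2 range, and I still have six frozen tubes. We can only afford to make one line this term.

Verify that concentration before ordering guides, because a lower value could point to EP4. Macrophage medium contains other cyclooxygenase products, and antibody binding to these is the suspected reason PGE2 kits can read high. This is not seen everywhere, so test it in your medium.

1. Send three tubes for liquid chromatography with tandem mass spectrometry (LC-MS/MS), along with blank medium and a known PGE2 spike. Retain matched material for ELISA.
2. Have 2 ng of PGE2-d4 internal standard added per mL ahead of extraction. Require separate peaks for authentic PGE2 and PGD2, which the mass transition cannot distinguish.
3. Turn the PGE2/PGE2-d4 area ratios into nanograms with a concurrent calibration curve. Then calculate nM as 2.84 × ng ÷ original mL.
4. Compare the paired results to see whether your kit overreads, and place the LC-MS/MS value on your receptor curves to choose the knockout.

If no facility can help, your reading of about 40 nM is only a probable upper estimate. Try selective EP2 and EP4 antagonists against the medium itself before committing.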